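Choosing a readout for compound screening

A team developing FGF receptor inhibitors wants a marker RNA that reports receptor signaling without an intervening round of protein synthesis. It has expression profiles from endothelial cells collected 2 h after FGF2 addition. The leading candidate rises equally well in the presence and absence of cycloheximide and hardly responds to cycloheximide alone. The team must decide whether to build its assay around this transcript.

Adopting this marker now risks building the screen on an indirect response. Under cycloheximide, RNA can lag at 1 h yet catch up by 2 h, even when the drug alone does little.

Locate the candidate's first rise and repeat the treatments then. Divide the linear increase over untreated cells with cycloheximide by the increase without it, and subtract from one. Accept inhibition below 20% from onset onward. Early inhibition of 20–80% indicates a probable second phase transcript. These conventions have narrow support, so plot the candidate's time course before committing.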